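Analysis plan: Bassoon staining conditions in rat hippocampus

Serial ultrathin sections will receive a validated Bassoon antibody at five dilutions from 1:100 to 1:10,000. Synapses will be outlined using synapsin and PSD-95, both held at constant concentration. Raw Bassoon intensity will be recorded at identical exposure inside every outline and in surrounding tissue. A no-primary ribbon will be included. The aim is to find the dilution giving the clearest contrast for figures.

**Rationale.** Selecting the peak of a ratio can mislead when the ratio is synaptic puncta over all puncta detected after image normalization and size filtering. Puncta lost through dilution then leave both counts, so the score can stay level as synapses go undetected. Here the measurement is raw brightness in outlines drawn independently of Bassoon. A weakly stained synapse remains in the analysis and lowers the signal, while tissue autofluorescence stays constant. Conventional signal-to-background optimization is therefore appropriate.

**Calculation.** We will confirm that images are unsaturated and subtract the camera offset. For each field, we will divide mean Bassoon intensity within all outlines by mean intensity in the surrounding tissue. We will plot the average ratio and its spread against dilution, with the no-primary ribbon as the baseline.

**Decision.** We will select the dilution with the highest ratio. Excess antibody may reduce contrast through off-target binding, and too little will bring it toward the baseline. If neighboring dilutions are indistinguishable, we will use the more dilute one after inspecting its images.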